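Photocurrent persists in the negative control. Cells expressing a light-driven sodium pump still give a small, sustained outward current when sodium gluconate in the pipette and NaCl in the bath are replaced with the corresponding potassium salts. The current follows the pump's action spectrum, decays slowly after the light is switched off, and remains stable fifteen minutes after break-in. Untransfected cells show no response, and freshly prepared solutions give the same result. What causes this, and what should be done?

The likeliest cause is weak potassium pumping. Sodium pumps such as KR2 are not perfectly selective, so a potassium-filled pipette can supply a poor but abundant substrate. Slow uptake fits both the small current and its slow decay. Evidence for potassium transport is mixed and it may not hold for your pump, so check it as below. The action spectrum and silent untransfected cells point to the pump itself, while stability at fifteen minutes argues against incomplete dialysis.

The next candidate is sodium in the recipe, which fresh solutions would reproduce. Check this first because it takes only a minute: 2 mM disodium ATP supplies 4 mM sodium directly to the uptake side, and GTP, phosphocreatine and NaOH can add more. Use MgATP, omit the other sodium salts and titrate with KOH. Proton pumping is also possible, but a current in potassium does not establish it.

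To separate these, replace potassium on both sides with about 140 mM NMDG, which is too bulky to be pumped, keeping the anions, osmolarity and residual sodium matched and all additives free of sodium and potassium. Compare pipette pH 6.5, 7.3 and 8.5, using 20 to 50 mM of a suitable buffer and a constant bath pH. Record at 0 mV, corrected for junction potential, in at least five cells per condition. Normalize to capacitance and compare decay rates too, since they are independent of expression level.

A current that is larger in clean potassium than in NMDG suggests potassium transport. Confirm that it grows and decays faster as you raise pipette potassium at fixed sodium. One that disappears on correcting the recipe was carried by sodium, while one that survives in NMDG and becomes larger or faster at lower internal pH supports proton pumping. Changing only the bath tells you little, because the pump takes up its ions from the cytoplasm.

If it is potassium or protons, report this condition as the pump's sodium-free activity and use NMDG as your baseline. For a true negative control, use a nonpumping mutant, such as D116N in KR2, and confirm that it reaches the membrane. If the currents are too small to interpret, express the pump in E. coli and illuminate in unbuffered KCl. Acidification that CCCP abolishes indicates protons, while alkalinization that survives CCCP and is absent in NMDG chloride suggests potassium.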